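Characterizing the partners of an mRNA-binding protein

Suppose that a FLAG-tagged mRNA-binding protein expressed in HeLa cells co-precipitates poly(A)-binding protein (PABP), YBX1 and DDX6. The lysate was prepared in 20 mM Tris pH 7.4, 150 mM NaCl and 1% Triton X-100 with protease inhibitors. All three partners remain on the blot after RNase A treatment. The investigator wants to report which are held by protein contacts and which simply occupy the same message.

This blot cannot yet distinguish the two. Some messenger ribonucleoprotein particles resist even 100 µg/mL RNase A at 150 mM NaCl, apparently because their RNA stays buried until higher salt loosens them. Salt must therefore be varied during digestion itself.

1. Pre-clear fresh lysate and dispense six 900 µL portions.
2. Add 3, 63 or 93 µL of 5 M NaCl to two tubes each, for final concentrations of 150, 450 and 600 mM.
3. Give one tube per pair RNase A to a final 100 µg/mL, and give the other buffer. Bring each to 1 mL.
4. Incubate them together. Thirty minutes at 25 °C is an unvalidated starting point. Because salt also affects the enzyme, measure surviving RNA and adjust accordingly.
5. Immunoprecipitate, wash all samples identically, and blot for bait and partners.
6. For each concentration, calculate retention = (partner/bait with RNase) ÷ (partner/bait without RNase). Use about four independent experiments.

Give most weight to the highest concentration at which the undigested control still holds the partner. Retention near one at 150 mM that falls at higher salt indicates a protected RNA bridge. Low retention everywhere indicates an accessible bridge, and partners already released at 150 mM need no series. If salt alone removes a partner, try an intermediate concentration, although the interaction may remain unclassifiable.

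Retention throughout suggests a protein-mediated association, especially if another partner leaves in the same tube, but does not prove direct contact. Retest persistent PABP with RNase I, since RNase A cuts poly(A) poorly.

For confirmation, run low- and high-salt digests on sucrose gradients, where released bait should shift to lighter fractions. Near 25 mM salt, RNase A can instead drive bait into heavy fractions and the pellet, so blot for the enzyme there. Insensitivity to 30 mM EDTA or 1 mM puromycin argues against translating ribosomes holding the particle together.

Evidence for this protection is narrow, and compaction is inferred. Let the series establish the useful concentration for each bait.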